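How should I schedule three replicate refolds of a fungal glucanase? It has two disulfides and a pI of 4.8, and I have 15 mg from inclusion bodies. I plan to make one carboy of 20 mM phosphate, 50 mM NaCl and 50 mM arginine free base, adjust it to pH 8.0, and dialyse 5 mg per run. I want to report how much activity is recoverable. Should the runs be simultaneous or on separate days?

Best answer: Look first at what all three runs inherit, a stock in which an ingredient's side effect has been corrected away. Side effects sometimes do part of the useful work. If you suppress one in every replicate, the runs can agree closely and all be poor.

Left alone, your free base would put the carboy at roughly pH 10–10.5. In one disulfide-containing chitinase, lowering that pH brings on aggregation, probably because the molecules carry less repelling charge and swap disulfides more slowly. For your glucanase this is only a suspicion, as plenty of proteins refold with arginine at pH 8. Still, you could spend all 15 mg establishing a reproducible underestimate.

Put a two-day pilot at the front of the schedule, to see whether the acid is removing part of arginine's benefit. Bring phosphate and salt to pH 8.0, then add 8.71 g/L free base and note the pH in the cold. Leave one portion as it is, and titrate others to 9 and 8. Dialyse about 0.5 mg in each, at no more than 0.5 mg/mL, overnight and then for 6–12 hours in fresh buffer. Compare total activity at a common assay pH. Then run your replicates on separate days, making the winning buffer afresh each time.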